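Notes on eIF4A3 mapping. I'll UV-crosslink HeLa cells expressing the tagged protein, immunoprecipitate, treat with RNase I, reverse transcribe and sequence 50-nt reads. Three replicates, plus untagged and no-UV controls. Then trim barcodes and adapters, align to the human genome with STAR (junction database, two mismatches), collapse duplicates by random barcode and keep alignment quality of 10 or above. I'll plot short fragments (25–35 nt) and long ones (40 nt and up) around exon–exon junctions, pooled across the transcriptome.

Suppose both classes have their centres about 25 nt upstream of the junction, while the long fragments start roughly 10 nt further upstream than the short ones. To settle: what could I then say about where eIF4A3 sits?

A read start marks where reverse transcription ended, either at a crosslinked peptide or at the RNase-cut end of the fragment. If starts all marked one crosslink, they would coincide regardless of length. Here they move while the centres stay put, as expected for fragments extending on both sides of a protected region.

Could the pattern arise without positioned binding? Background RNA would cover exons broadly, but preferential cleavage or alignment clipping at junctions could pin fragment ends to one position. In that case, starts 10 nt apart would give centres about 5 nt apart. Coincident centres argue against this, and the junction database reduces losses of spliced reads. Enrichment over the untagged and no-UV controls would further exclude background.

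Read length is a smaller concern. Inserts that outrun the 50-nt read, less its barcode, have true centres downstream of their apparent ones. Restricting the long class to reads that reach the adapter checks this, and the fully sequenced short class already gives the same position independently.

Provided the controls lack the peak, the result places the eIF4A3-containing footprint about 25 nt upstream of exon–exon junctions, consistent with the known exon junction complex position at roughly 20–24 nt upstream. The shifted starts reflect fragment length and do not indicate a second site. This is a pooled position, good to roughly a few nucleotides, and does not identify the crosslinked base or show that every junction is occupied.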